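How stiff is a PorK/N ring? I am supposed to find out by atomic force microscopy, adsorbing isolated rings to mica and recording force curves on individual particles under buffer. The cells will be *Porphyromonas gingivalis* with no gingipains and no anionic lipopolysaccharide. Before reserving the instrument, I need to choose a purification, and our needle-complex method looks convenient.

A force curve reports on whatever lies under the tip, without identifying the protein. I therefore need a sample made mostly of rings. The convenient method puts lysozyme before lysis, and it is known to yield chiefly OmpA-like proteins from a strain of this description. Digesting and washing after lysis gives a fraction dominated by PorK/N from the same strain.

My order of work will be cold lysis in 1% dodecyl maltoside (DDM), a clearing spin, and 40 min at 142,000 × g. Next I will take up the pellet in Tris (50 mM, pH 7.5) with 500 mM NaCl, 5 mM EDTA, 1% DDM and protease inhibitors, and warm it to 37 °C for 15 min with 0.5 mg/mL lysozyme. Only after pelleting it a second time will I run CsCl.

Some aggregates will remain, and DDM yields paired rings that may not exist in the cell. I will verify the fraction by mass spectrometry, image each particle before indenting it, and record its height so that pairs are analysed as pairs.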